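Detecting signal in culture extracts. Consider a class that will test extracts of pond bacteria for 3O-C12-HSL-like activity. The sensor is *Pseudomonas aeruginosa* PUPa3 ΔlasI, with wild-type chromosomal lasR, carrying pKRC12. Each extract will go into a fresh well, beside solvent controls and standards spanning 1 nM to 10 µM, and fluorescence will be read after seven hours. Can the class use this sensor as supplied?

Yes. Trouble arises when the plasmid's Plac-lasR cassette is the only source of receptor. It gives no detectable LasR activity in PUPa3, and because experience varies between laboratories, anyone using a lasR deletion should verify complementation. This host makes LasR from its chromosome, so the assay works whatever the state of the cassette. Fresh wells also make the slow fading of GFP(ASV) irrelevant, and the standards will show the responsive range. Use the sensor as supplied, normalize fluorescence to OD, and compare each extract with the controls.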